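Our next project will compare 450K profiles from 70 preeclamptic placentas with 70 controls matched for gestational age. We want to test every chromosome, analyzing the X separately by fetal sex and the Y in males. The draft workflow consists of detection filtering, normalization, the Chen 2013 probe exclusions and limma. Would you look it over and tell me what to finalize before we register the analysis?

Supplement Chen's polymorphic list with a recent one, such as Zhou 2017, and confirm its X coverage before you register. Chen's has no entries on either sex chromosome. Your draft would screen the autosomes for variant-affected probes while letting those on the X through, where genotype differences could be mistaken for effects of preeclampsia.

Record the new list's SNP reference, link its probe IDs to the manifest, and make a table by chromosome. For minor allele frequencies exceeding 1%, the X row should hold some 150–180 probes. If it holds only a few dozen or none, supplement further and remake the table. Single digits on the Y are fine. Retain Chen's cross-reactive exclusions, which include both sex chromosomes.

Does a good count guarantee clean X results? It does not. It shows that the list covers the X, but your placentas may carry variants it omits. If your families come from populations that SNP databases sample poorly, consider an additional intensity screen with UMtools.

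Register the workflow with the newer annotation and the chromosome table as required steps.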